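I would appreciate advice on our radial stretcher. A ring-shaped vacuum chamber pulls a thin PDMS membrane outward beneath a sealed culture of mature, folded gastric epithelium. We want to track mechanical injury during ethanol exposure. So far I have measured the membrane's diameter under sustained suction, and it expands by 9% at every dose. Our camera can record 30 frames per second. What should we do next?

Time the membrane's return. Silicone governs the final diameter, whereas tissue damping can markedly delay recovery.

Hold suction until steady, vent suddenly and film for at least five seconds. Fit radial strain, after any initial jump, to ε(t) = ε_rest + A·exp(−t/τ_c). Follow dosed and untreated cultures, then trypsinize, confirm removal and repeat through the same air lines. Injury should shift the retardation time τ_c toward this cell-free value.

This has not worked uniformly across labs, so check that healthy tissue adds a reproducible delay in your stretcher and that declines accompany junction damage.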